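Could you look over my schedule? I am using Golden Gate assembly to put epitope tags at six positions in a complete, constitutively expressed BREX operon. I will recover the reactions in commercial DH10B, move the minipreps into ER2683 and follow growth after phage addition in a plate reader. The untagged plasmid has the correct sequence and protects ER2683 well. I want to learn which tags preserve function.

Every growth curve reflects a plasmid that its first host allowed to survive. DH10B can yield only inactivated BREX copies, so a harmless tag could look disruptive regardless of assembly chemistry or readout. Transform your reactions straight into ER2683, accepting fewer colonies, and include an untagged assembly. Sequence several complete plasmids per design before loading the reader, and stock them in ER2683. If tagged and untagged clones keep showing assorted damage, try another host before picking more. Support for this host effect is limited, so that untagged control is your check.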